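# POEGMA particles dripped from THF into hot water survive cooling, while all-water particles dissolve

When making thiol-acrylate nanogels from thermoresponsive poly[oligo(ethylene glycol) methacrylate] (POEGMA), it is natural to dissolve the polymer, dithiol and triethylamine in cold, pure water and heat abruptly to 70 °C. That gives small, uniform particles, but they dissolve on cooling to 25 °C, even after two hours hot.

Dripping the same reagents from tetrahydrofuran (THF) into 70 °C water gives clustered particles that survive cooling, swell to nearly three times their diameter and shrink on reheating. Both routes give roughly 150 nm objects while hot, so hot size cannot tell you whether crosslinking worked.

Thiol-acrylate bonds likely hold the surviving particles together, but why the routes differ isn't established. Co-precipitation may trap the reagents beside the acrylates, or THF may help the reaction itself.

Use the THF route:

1. Dissolve 0.5 mg of polymer, 97 µL of a 0.97 g/L THF solution of 2,2′-(ethylenedioxy)diethanethiol, and catalytic triethylamine together in 1 mL of THF. Start with these amounts, although they appear to supply far more than the nominal one thiol per acrylate.
2. Preheat 3 mL of pure water to 70 °C. Leave out salt, because 0.15 M KCl, NaHCO₃ or NaCl makes the particles roughly one and a half to four times larger.
3. Drip the THF mixture into the water with vigorous stirring, keeping the vessel vented in a fume hood.
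4. Hold at 70 °C for two hours, letting the THF evaporate during the first hour.

This works for a lightly acrylated POEGMA with oligo(lactic acid) side chains and a cloud point near 38 °C. Start here with similar polymers, but don't assume that success carries over to other compositions, thiols or scales. Heating in water remains suitable for temporary aggregates, and for click crosslinking of co-aggregated azide- and alkyne-bearing POEGMAs.

The two routes no longer give similar sizes in 0.15 M salt, where abrupt heating gives aggregates of about a micrometre. Even uncrosslinked polymer heated in salt solution or DMEM culture medium leaves a precipitate that persists on cooling, so survival there does not prove crosslinking.

Check size and scattering intensity by dynamic light scattering in pure water at 70 °C, at 25 °C and after reheating, alongside a dithiol-free control. Accept a batch as dithiol-crosslinked nanogels only if it swells on cooling and shrinks on reheating while the control dissolves.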